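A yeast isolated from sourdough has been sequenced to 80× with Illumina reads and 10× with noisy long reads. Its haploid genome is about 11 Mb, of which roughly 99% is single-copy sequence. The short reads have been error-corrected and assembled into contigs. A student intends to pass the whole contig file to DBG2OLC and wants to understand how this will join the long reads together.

The deciding detail is that 99% of this genome is single-copy. Suppose a sequence occurs m times and collapses into one contig. That contig collects m times the usual short-read depth and matches about 10m long reads. Only about 1/m of the pairs among those reads come from the same locus. When large m is common, false overlaps dominate, which justifies screening contigs by depth and length. Here m equals 1 almost everywhere, so a shared contig nearly always means a shared locus. The student should supply the whole file as intended, then compute the consensus and polish.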